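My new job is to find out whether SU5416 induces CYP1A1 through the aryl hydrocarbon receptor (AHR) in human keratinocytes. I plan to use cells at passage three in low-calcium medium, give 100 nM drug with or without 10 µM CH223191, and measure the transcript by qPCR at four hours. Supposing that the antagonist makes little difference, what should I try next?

I would be tempted to add more antagonist or to hunt for another receptor. Both moves assume that this blocker can stop this activator, and I would have shown no such thing. Blockers sometimes discriminate among ligands of a single receptor, and a potent ligand may saturate its target at a dose that looks small.

In hepatoma reporter cells, SU5416 can stay near full activity at exactly these concentrations, even though it needs AHR. No one knows why, and other groups get mixed results, so I can only suspect it in keratinocytes. Still, taking weak inhibition at face value could make me abandon the correct receptor.

I'll first see whether 10 µM CH223191 inhibits 1 nM TCDD in my cells. If it doesn't, the assay needs fixing. If it does, I'll lower the SU5416 stepwise to below its EC50, with and without antagonist. Blockade appearing at low doses would point to competition, while little blockade at any dose would point to ligand selectivity.

If inhibition stays weak, I'll compare AHR-knockout keratinocytes with wild-type or receptor-restored cells, and confirm with cells lacking its partner ARNT. If SU5416 acts through AHR here, induction should disappear in both deficient lines.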